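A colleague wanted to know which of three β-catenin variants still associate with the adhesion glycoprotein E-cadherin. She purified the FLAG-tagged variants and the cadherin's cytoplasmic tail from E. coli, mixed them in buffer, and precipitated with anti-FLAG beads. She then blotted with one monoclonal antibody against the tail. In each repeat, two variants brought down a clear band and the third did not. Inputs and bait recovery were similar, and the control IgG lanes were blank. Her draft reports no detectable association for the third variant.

A quick verdict from one antibody can mislabel a real partner as a nonbinder when the prey exists in differently modified pools. With a glycoprotein such as α2δ1 from tissue, an internal antibody may see the input and one partner's pool yet overlook another's, possibly because their sugars differ. Those pull-downs need scoring with antibodies to separate epitopes, namely the α2 N terminus and δ1.

Here, however, the prey is a cytoplasmic fragment purified from E. coli and mixed with other purified proteins. It carries none of the sugars of native E-cadherin, and every variant is offered the same unmodified polypeptide. An antibody that detects it in one denatured eluate should detect it in the others. One antibody is enough, and the review can follow the ordinary steps.

1. Confirm that each reaction received the same amount of intact prey. Her matching inputs cover this.
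2. Confirm that the third variant was captured as well as the other two, since poor capture would also leave an empty lane. Her bait recovery was similar throughout.
3. Check that the tail does not stick to beads or antibody alone. Her blank IgG lanes show that it does not do so detectably.
4. Measure the bands on unsaturated images. For each variant, subtract the IgG background from the prey signal and divide by the recovered bait signal.
5. Check that the pattern holds across independent binding reactions, as hers does, and show whole lanes with the controls in the figure.

Her conclusion stands as written. The third variant shows no detectable association at these concentrations and under these wash conditions, although weak binding could be lost during washing. She has no reason to buy a second cadherin antibody or run a glycosidase digest, and she can add the quantification and finish the figure.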